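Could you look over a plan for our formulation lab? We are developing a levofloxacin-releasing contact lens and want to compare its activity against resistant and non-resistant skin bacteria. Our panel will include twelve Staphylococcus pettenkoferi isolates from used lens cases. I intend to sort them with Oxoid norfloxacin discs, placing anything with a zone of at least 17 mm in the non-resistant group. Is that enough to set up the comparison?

Your non-resistant group could end up containing resistant isolates, making the lens look weaker than it is. Levofloxacin-resistant S. pettenkoferi can pass the 17 mm norfloxacin screen. That is known for European clinical isolates with Bio-Rad discs, and you should assume the same for your isolates and brand. Measure the levofloxacin minimum inhibitory concentration by broth microdilution for all twelve, however wide their zones. Put those above 1 mg/L in the resistant group and the rest in the non-resistant group before testing any lenses.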